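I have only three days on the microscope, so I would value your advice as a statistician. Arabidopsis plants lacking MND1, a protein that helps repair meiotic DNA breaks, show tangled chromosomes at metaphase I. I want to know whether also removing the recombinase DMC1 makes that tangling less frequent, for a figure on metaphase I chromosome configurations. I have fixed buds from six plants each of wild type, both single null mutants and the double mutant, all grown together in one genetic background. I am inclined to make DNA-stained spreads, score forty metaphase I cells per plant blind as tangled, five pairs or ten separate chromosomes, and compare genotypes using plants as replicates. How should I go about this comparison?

The comparison that answers the question is the double mutant against mnd1 alone, with wild type and dmc1 showing what the other two configurations look like in these preparations. Could residual gene activity blur it? A little surviving DMC1 might sustain tangles and hide a rescue, but these are nulls, and dmc1 alone provides a check, since it should show essentially ten univalents. I see no reason to suspect the alleles.

What if the categories are imperfectly distinct? Ten crowded univalents could occasionally pass for a tangle. Suppose a tenth of the cells were miscalled in each direction. True tangling frequencies of 90% and 10% would read as 82% and 18%, leaving an obvious difference. Blind scoring limits the influence of expectation, and the dmc1 plants reveal how often plain univalents get called tangled.

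Could staging distort the sample? Univalents do not line up neatly, so some early anaphase cells might be counted as metaphase. But DMC1 loss would have to separate the chromosomes to create that ambiguity in the first place, and a few misjudged cells could not turn mostly tangled into mostly separate. The claim also concerns configurations, so it needs no proof that every break was repaired.

Are six plants enough, given that cells within a plant resemble each other? Forty cells give a binomial standard error of at most eight percentage points. Adding ten points of real variation between plants gives about thirteen per plant, or roughly seven for the difference between genotype means. A fall of twenty-five points should therefore usually be detected. The 960 cells make three full days, at about ninety seconds each, but the scoring is simple.

I am confident the design suits the question, so go ahead as planned. Calculate each plant's tangled fraction, compare the double mutant with mnd1 using Welch's t-test, and report the difference with its confidence interval, plotting individual plants for all four genotypes.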